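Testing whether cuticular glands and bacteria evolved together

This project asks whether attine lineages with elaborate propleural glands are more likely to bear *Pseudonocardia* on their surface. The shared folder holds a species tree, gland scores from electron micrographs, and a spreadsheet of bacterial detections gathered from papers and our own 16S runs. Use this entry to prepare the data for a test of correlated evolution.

1. Annotate each detection with time in captivity and tissue. Reared ants can pick up *Pseudonocardia* that wild ones lack, and whole bodies may contribute nearly identical gut strains. Either error can create or hide a correlation.
2. Note the detection method and colony count too, because culturing magnifies rare strains and one nest cannot represent a species.
3. Enter "unknown" wherever all records are captive or whole-body. *Acromyrmex* keeps its native strains for years, but that guarantees nothing for other genera.
4. Enter "present" for consistently positive field cuticles and "absent" for well-sampled negative ones. Flag conflicting captive positives as probable laboratory acquisition, since they show only a capacity to host.
5. Never fill gaps from glands or white blooms. They do not identify the bacterium, and using them would make this test circular. Instead, preserve young workers and foragers at several nests, then sequence plates and guts separately.
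6. Fit the model with all records and with field cuticles only, coding sporadic carriers both ways. A correlation that needs the doubtful records is not established.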